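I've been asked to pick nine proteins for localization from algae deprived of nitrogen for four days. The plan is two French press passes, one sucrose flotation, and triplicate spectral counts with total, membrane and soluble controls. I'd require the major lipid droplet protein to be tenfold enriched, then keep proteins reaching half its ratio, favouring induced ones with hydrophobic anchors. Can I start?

Everything here hangs on one expected trait, applied before any candidate reaches a microscope. If some true cases don't have that trait, I'll lose them as a group and never notice. It reminds me of nucleosome mapping, where fragile particles give DNA pieces too short for the standard size filter, and the promoters they occupy are reported as depleted.

My size filter is enrichment. With harsh breakage and a crude float, the major protein itself can come out level with all three controls, possibly because contaminants reduce its share while shed coat raises theirs. I could throw away a usable preparation. If I carried on instead, half its ratio would be a cutoff that meant almost nothing.

So I'll revise the plan first. The preparation passes if droplets stain intact and the marker is abundant, whatever its ratio. I'll require two peptides and detection in all replicates, normalize counts by length and sample total, and admit the top 10% on abundance alone. That ranking rests on little evidence, so every fusion gets a neutral lipid stain. After removing obvious contaminants, I'll fill most slots from the top, including a few unenriched proteins, and won't let induction or anchors push a scarce one ahead.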